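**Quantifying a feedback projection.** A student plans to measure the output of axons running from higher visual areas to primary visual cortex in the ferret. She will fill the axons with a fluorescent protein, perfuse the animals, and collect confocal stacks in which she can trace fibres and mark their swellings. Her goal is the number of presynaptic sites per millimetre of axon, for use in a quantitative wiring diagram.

Dividing N swellings by axon length L gives varicosity density, which can lie above or below the density she wants. Cortical axons can carry hollow thickenings and swellings occupied only by mitochondria, and they can form synapses where there is no swelling. Large size makes a synapse more likely without assuring one. Since laboratories report differing results, she should check both errors in her own tissue.

The corrected density is p × N / (s × L), where p is the fraction of marked swellings that are synaptic and s is the fraction of presynaptic sites detected by light microscopy. The first task is to try widely spaced values of each. A conclusion that withstands this needs only the raw density and its sensitivity range, which is also what to report when electron microscopy (EM) is unavailable. An absolute density scales directly with p/s, so this project calls for measurement.

1. Add 5 µM DiD to the perfusion flush to label vessels, and fix with 2.5% paraformaldehyde and 1.25% glutaraldehyde.
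2. Image axons and vessels at about 100 × 100 × 450 nm, and mark swellings by the rule used for the main dataset.
3. Collect volume EM at about 11 × 11 × 30 nm, covering at least 40–50 µm in each dimension.
4. Align the volumes with an affine fit to vessel branch points.
5. Trace the EM axons that cross a 5 µm cube at the target's predicted position, and retain those that stay within 5 µm of its path. About 40 µm usually leaves one candidate in mouse cortex, so start there and trace further if several remain.
6. Confirm the identity from the pattern of varicosities.
7. Divide synaptic marked swellings by all marked swellings to obtain p. Search the shafts, then divide optically detected presynaptic sites by all presynaptic sites to obtain s.

Ideally, she repeats this in several ferrets. If both fractions approach 1, her counts serve as bouton estimates. Otherwise, she enters the corrected density in the diagram, with the uncertainty from both fractions.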